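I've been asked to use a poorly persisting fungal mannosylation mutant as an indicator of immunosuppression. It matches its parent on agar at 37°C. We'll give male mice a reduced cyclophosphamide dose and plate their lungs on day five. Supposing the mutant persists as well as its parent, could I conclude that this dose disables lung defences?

The indicator's soundness rests on one comfortable condition, and defects often stay silent until something is stretched. Cells depleted of the export protein SEC23A ship light cargo loads almost normally, probably thanks to a related protein, but lag under heavy ones.

My extra load could be heat. Mice approach 38°C nightly, and a mutant that's fine at 37°C can stall there. Since cyclophosphamide can cool them by about 1°C, my indicator might be acting as a thermometer, and I'd overrate the dose.

So I couldn't conclude that yet. I'll compare mutant, parent and complemented strain at each degree from 36 to 39°C, and log core temperatures day and night. If the mutant is heat-sensitive, I'll require persistence in treated mice warmed to control temperatures.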